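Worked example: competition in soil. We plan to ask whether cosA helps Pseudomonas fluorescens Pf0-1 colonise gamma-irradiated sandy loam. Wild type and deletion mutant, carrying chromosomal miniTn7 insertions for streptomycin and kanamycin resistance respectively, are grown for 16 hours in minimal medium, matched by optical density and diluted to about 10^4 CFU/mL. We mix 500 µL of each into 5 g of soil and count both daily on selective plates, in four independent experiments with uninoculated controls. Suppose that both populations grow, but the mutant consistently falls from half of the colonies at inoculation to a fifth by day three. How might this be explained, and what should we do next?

Your mutant-to-wild-type ratio falls from 1:1 to 1:4, which puts the mutant two doublings behind. Starting at about 2,000 CFU per gram, the population might manage roughly 10 to 15 doublings in sterilised soil, so this amounts to a deficit of around 13 to 20%.

The strains differ in their resistance markers as well as in cosA, and unequal marker costs would recur in all four experiments. However, both cassettes are single copies at the same, normally neutral, Tn7 site. A cost difference of a few percent would leave the mutant at roughly 40 to 45% of colonies, well short of the fall you describe.

The strains are also counted on different antibiotics. A constant difference in plating efficiency cancels when you compare day three with inoculation. To create this result, soil exposure would have to make about three quarters of the mutant cells fail on kanamycin while sparing the wild type on streptomycin. That is unlikely in growing populations, and you can check it by seeing whether the two selective counts add up to the count on plain agar.

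The likeliest explanation is that losing cosA reduces competitive colonisation of this soil, through a longer lag, slower growth or poorer access to limiting nutrients, and that neighbouring wild-type cells do not fully rescue it. Next, restore a single copy of cosA under its own promoter and repeat the competition, including a marker-swapped pair. I would expect the deletion to lose with either marker and the complemented strain to stay near half.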